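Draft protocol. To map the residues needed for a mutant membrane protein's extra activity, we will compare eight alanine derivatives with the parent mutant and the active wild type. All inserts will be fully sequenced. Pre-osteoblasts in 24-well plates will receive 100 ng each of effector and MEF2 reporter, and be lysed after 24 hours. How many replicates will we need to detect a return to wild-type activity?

Comments. Stray mutations are the usual concern in a scan, but full sequencing covers them.

The replicate calculation, however, assumes that a difference survives overexpression, and proteins in excess often lose distinctions that they show at ordinary levels. Overexpressed TRPM6/TRPM7 ion channels reportedly resist inhibition by magnesium-ATP, for unresolved reasons, so planning from them badly overestimates native currents.

Your planning figure is the gap between parent and wild type, and it may be much too small. Even a threefold gap can close by 24 hours, probably because the response saturates. Essential residues would then seem dispensable, however many wells you ran. Find an unsaturated condition before counting replicates:

1. Pilot the parent and wild type, lysing about 9 hours after adding the mix.
2. If material allows, also run twofold effector steps from 6 ng at 24 hours, topping up with neutral plasmid.
3. Select a condition where both exceed the neutral control, are still climbing, and blot equally.
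4. Calculate replicates from the gap and variance in that condition.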